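Seeing that disease genes have unusual network connections, you might decide that disease explains the difference. But they come disproportionately from biological functions with unusual connections already. Compare them with other genes doing similar jobs, and the contrast usually shrinks. What looked like a group's special property partly reflected its makeup.

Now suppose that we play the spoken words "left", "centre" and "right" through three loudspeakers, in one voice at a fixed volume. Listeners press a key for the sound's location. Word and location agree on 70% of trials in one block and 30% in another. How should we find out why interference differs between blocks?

Again we have sets with different makeups, and any ingredient that affects the score can pose as our explanation. For gene function, substitute how often a word requires its previous key. That favours agreeing trials in the 70% block, and could look like a change in listening strategy.

Printed words can retrieve their last response from several trials earlier, producing the whole block effect while escaping previous-trial covariates. Even there, labs get mixed results, and for speech it is a suspicion to test. So, before excluding anything, trace each spoken word to its last occurrence in the block, from any loudspeaker. Code whether that response matches the present one, add the code to a trial-level model, and see whether the agreement-by-block interaction remains.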